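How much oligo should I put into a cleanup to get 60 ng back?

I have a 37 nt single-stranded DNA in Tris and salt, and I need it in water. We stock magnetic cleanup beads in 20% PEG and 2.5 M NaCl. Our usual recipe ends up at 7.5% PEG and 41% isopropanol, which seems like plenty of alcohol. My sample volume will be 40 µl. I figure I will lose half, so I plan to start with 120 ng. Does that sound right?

Budgeting for half would overestimate your yield four- or fivefold. At 41% isopropanol, only about a tenth of a 37-mer binds SPRI beads, and the rest leaves with the supernatant. Binding depends steeply on length, so the same recipe can work well for a 58-mer. Your oligo needs about 48% to reach half recovery and 51% to reach roughly four-fifths.

Use at least 51%, keeping PEG at 7.5%. For sample volume X and isopropanol percentage Q, the total volume is V = X/(0.625 − Q/100). Add 0.375V of bead suspension and QV/100 of pure isopropanol. Your 40 µl gives V = 348 µl, so add 130 µl of beads and 177 µl of isopropanol. Pipette carefully, because falling three points short can cost nearly half your yield.

The input is the amount required divided by fractional recovery: 60/0.8 is 75 ng, plus a margin. Your beads may behave differently, so first try spare oligo at 48%, 51% and 54%, comparing input and eluted amounts by fluorometry.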